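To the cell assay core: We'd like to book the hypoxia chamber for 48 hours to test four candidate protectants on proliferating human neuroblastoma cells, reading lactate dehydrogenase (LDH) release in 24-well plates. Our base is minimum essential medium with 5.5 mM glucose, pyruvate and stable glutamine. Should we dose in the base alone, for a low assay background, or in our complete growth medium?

Reply: Those options differ in how much activity they ask of the cells, as well as in background. Whenever an insult works by limiting a resource, its severity depends on how fast that resource is being used. Quieten the consumer and the insult may disappear.

Here the resource is ATP, which glycolysis can still provide in modest amounts, and a major consumer is the protein synthesis stimulated by serum. In base alone you could get a beautifully low background with no injury above it, and learn nothing about your candidates. Serum-starved neuroblastoma cells can remain largely unharmed through three days of hypoxia, probably because their demand is so low.

We recommend complete medium with 10% fetal calf serum, and no starvation beforehand. We'll equilibrate it under 95% N₂/5% CO₂ for about 15 hours and add 500 µL per well just before exposure. Calculate release as 100 × (sample − blank)/(maximum − blank), using cell-free medium blanks and Triton-lysed wells for each condition. Any hit needs a protein synthesis measurement, since slowing translation can itself protect.

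This advice rests on one line, and other labs' findings vary. Please use your first booking to compare both media, hypoxic and normoxic, at 24, 48 and 72 hours.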